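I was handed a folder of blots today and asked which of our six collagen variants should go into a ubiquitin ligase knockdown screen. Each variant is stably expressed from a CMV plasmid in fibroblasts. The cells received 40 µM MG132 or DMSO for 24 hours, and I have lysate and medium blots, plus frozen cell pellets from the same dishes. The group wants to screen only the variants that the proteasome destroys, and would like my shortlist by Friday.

Before I rank anything, I need to measure transgene mRNA in those pellets. CMV is constitutive, but a day of high-dose MG132 can still lower its transcript, and protein can then fall severalfold in both lysate and medium. If I shortlist only the bands that grew, I could discard real substrates.

I will run RT-qPCR with DNase and controls lacking reverse transcriptase, confirm stable reference genes at equal RNA input, and calculate 2^(−ΔΔCt) against DMSO. Protein is roughly synthesis divided by the sum of the degradation and secretion rate constants, so halving the message cancels a halving of that sum.

Wherever mRNA and protein both fell, I will write "undetermined". For those variants I will pilot 1–10 µM for 2–8 hours, seeking polyubiquitin accumulation with viability and mRNA intact. Then I will run a short chase, counting medium and insoluble protein too. Slower loss with both MG132 and epoxomicin earns a place in the screen.

The evidence for this reversal is narrow, so my own RNA measurements must decide whether it happened here.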